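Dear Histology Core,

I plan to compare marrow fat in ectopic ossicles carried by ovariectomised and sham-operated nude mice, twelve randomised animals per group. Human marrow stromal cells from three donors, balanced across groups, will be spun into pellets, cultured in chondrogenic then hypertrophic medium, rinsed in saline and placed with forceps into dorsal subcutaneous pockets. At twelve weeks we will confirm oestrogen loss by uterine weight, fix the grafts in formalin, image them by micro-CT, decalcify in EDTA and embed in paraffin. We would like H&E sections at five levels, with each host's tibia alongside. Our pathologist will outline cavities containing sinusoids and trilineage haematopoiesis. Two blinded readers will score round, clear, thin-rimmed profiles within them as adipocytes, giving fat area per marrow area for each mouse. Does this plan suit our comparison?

Paraffin processing extracts lipid, so your readers will be scoring holes, and we should consider what else could leave a round, clear hole that both would agree on. Dissolved scaffold particles or droplets of an oily carrier could do so, and the tibia would give no warning because it never contained them. Your pellets, however, are scaffold-free, rinsed in saline and placed with forceps, so nothing of that kind is introduced.

The graft itself offers other candidates. Hypertrophic chondrocyte lacunae can look empty, but they sit in cartilage matrix, outside the outlined marrow, and lack a delicate cytoplasmic rim. Empty sinusoids are usually irregular, lined by endothelium and often contain red cells. Host subcutaneous fat could be a more convincing impostor, particularly as ovariectomy increases it, but it lies outside the ossicle and lacks sinusoids with trilineage haematopoiesis. Formalin followed by EDTA should preserve the detail we need for all these distinctions.

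We should then examine the denominator. Requiring haematopoiesis could exclude a completely fatty cavity and so understate an increase. Yet your pathologist outlines whole cavities, so fatty stretches within them still count, and mouse marrow in ossicles of this age would usually retain blood-forming areas even when fat is abundant. Nude mice lack mature T cells but still make erythroid, myeloid and megakaryocytic cells. Differences in ossicle size are handled by expressing fat per marrow area, five levels address patchiness, and micro-CT will show gross differences in development.

Lastly, a null result might reflect an ineffective operation or an unresponsive strain. Uterine weight checks the first, and the host tibia checks the second. H&E cannot tell us whether the adipocytes are human or murine, but your comparison does not depend on that.

The plan suits your comparison, and we would go ahead as written. I am fairly confident that the risk of miscounting fat is low, since the preparation adds no look-alike material and the outlining rule excludes the main natural ones.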